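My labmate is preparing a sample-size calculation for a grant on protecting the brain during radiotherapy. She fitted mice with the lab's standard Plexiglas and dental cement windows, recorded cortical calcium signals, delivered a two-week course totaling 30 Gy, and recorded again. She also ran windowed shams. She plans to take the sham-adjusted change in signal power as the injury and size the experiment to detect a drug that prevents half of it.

That estimate could leave her experiment underpowered. Irradiation may have degraded the windows along with the brain, inflating the loss that a drug could rescue. Sham adjustment leaves this in, since only treated windows were exposed.

She should obtain a new estimate by irradiating unimplanted mice, adding windows afterwards, and comparing them with a randomized, unirradiated cohort of equal animal and implant age. Half of that difference becomes her target.

The artifact is only weakly documented, and real injury remains plausible. Electrophysiology in her existing animals would help check for it.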